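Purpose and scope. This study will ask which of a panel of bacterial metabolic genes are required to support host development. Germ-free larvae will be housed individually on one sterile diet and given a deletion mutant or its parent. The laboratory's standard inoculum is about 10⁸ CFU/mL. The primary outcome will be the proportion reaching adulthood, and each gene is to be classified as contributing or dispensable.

Comparisons. Every mutant will be tested against its parent at about 10³ CFU/mL as well as at the standard dose. The standard dose alone can misclassify a gene: in *Aedes aegypti*, *E. coli* ΔfadE and ΔfadH give normal adult yields at 10⁸ but reduced yields from a small inoculum, even when they multiply and colonise normally. We allow for the possibility that some of our genes behave similarly.

Checks. Doses will be verified by plating, food will be equal, and uninoculated controls will be included. The lower dose is provisional. Should the parent fail there, we will move up to the smallest inoculum that reliably supports development. Viable bacteria will be counted in the medium and in late larvae.

Analysis. We will define a meaningful loss in advance and estimate the difference in adult yield, with its confidence interval, separately at each dose. Deficits accompanied by reduced counts will be investigated for growth or colonisation failure. Deficits with normal counts will be confirmed by complementation before the gene is classed as contributing.

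Decision. We will class a gene as dispensable, naming the doses and diet, only when the intervals at both doses exclude a meaningful loss.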